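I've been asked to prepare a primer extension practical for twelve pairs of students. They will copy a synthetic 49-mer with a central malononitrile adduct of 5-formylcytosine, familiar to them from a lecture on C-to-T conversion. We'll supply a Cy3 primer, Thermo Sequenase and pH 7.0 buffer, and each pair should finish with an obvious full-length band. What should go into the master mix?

At most positions the template dictates what gets added, and modest changes in supply hardly matter. At one position here, it leaves two candidates. In a contest like that, concentration helps pick the winner, and if the winner is awkward to build on, synthesis gets held up just afterwards.

The candidates are A and G. The lecture would lead anyone to back A, yet at pH 7.0 this enzyme pauses after inserting it. Even an equimolar mix should hand A a sizeable share of the insertions, and topping up dATP would be worse. The class would see short products and conclude that they had mishandled the enzyme.

I want G to win more often, so I'll bring dATP down to a final 37.5 µM and take dGTP up to 150 µM, with the other two at 75 µM. Each pair will use 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL, for two hours at 60 °C. I'll rehearse it once. A faint pause band is tolerable, but a heavy one means trimming the dATP:dGTP ratio again and checking that no fresh stops appear.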